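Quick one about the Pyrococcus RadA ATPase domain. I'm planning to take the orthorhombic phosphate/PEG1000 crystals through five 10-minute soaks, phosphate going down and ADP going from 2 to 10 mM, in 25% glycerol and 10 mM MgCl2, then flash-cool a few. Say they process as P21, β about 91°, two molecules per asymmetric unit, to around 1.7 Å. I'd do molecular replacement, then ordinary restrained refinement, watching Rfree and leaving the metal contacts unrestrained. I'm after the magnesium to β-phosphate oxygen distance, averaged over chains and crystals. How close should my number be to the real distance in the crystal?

Let's follow the magnesium and ADP in. Early on, phosphate ties up some magnesium and occupies the P-loop, right where the β-phosphate belongs. Five exchanges should wash most of it out, and minutes are roughly enough for diffusion through a small crystal. At the end, 10 mM of each gives us mostly MgADP, with little hydrolysis. Leftover phosphate or water in the metal site could blend positions, but it would need a substantial share to matter. We would see that as weak α-phosphate density or poor octahedral coordination. Cooling then changes a bond this stiff very little, and magnesium isn't reduced by the beam.

Next, the lattice loses symmetry. It can shear either way, so twinning is quite plausible. With β near 91°, the domains' spots would overlap at low angle and tend to split further out, leaving some intensities mixed. Could that move our distance by a tenth of an ångström? The twin operation would be a lost orthorhombic twofold, which also approximately relates our two chains. Mixing therefore mostly blurs chain A with chain B, hiding their differences while largely preserving their mean. We should inspect the spots and test for twinning, since Rfree alone won't diagnose it, but a large bias in the average is unlikely.

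Finally, refinement turns density into coordinates. At 1.7 Å, well-ordered magnesium and oxygen are individually located, and the phosphorus anchors the oxygen. Restraints on phosphate geometry and any nonbonded repulsion can nudge the contact, usually by hundredths of an ångström. Averaging won't remove that shared bias.

We should therefore land within about 0.1 Å of the real mean distance, and plausibly within 0.05 Å, as rough estimates for a well-occupied site. We expect about 2.0 to 2.1 Å. If twinning shows up, we account for it in processing or refinement, and we avoid interpreting small differences between chains.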